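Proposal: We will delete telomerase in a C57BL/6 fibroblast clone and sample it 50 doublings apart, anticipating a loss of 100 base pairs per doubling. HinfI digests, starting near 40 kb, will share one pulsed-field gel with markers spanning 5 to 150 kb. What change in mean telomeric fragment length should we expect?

Review: Poor resolution of such long DNA is the obvious worry, but pulsed-field separation with those markers answers it.

Fragment length does include something besides the quantity of interest, and such totals overstate their target. Mouse HinfI fragments bring along roughly 10 kb of subtelomere, so short mouse tracts can pass for longer human ones. Absolute lengths therefore require subtracting an offset, found by extrapolating length against probe signal to zero.

To mislead, however, the extra DNA must survive into the reported number. This proposal asks for a difference in kilobases within one clone. Both samples have the same subtelomeres, which cancel on subtraction. If the anticipated rate holds, expect a fall of about 5 kb. Run the gel as proposed and report the difference between the raw means.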